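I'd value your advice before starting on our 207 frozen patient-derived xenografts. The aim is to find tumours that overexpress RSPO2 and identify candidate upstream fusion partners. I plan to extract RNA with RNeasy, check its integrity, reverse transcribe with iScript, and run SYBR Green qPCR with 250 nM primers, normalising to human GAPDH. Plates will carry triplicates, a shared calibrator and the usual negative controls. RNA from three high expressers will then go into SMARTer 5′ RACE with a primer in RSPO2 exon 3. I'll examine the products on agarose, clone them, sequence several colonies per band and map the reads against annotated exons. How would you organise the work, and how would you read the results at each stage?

I'll follow the transcript from the frozen tissue, which yields both human tumour RNA and mouse stromal RNA. Stromal Rspo2 could matter against a near-zero tumour baseline, but human-specific primers for both RSPO2 and GAPDH, checked on mouse cDNA, remove that concern.

RNeasy retains long transcripts and iScript copies fused and normal messages alike, so the next place I could lose a fusion is the qPCR amplicon. An upstream partner may replace the first exon or two, so I'd amplify within the retained region, such as across exons 3 and 4. Your antisense exon 3 RACE primer suits junctions entering exon 2 or 3.

Could the enzymes manufacture a result? Uneven copying might shift expression by roughly twofold, whereas activating a nearly silent gene should give tens of times the baseline or more. Template switching and PCR can create chimeras, but these are usually minor products with variable junctions, often at short repeats. They are unlikely to form a dominant band joining two exact splice boundaries. RACE and cloning also favour short, truncated products, so I'd excise the longer bands separately.

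I'd go ahead as planned, validating primer efficiency first and then extracting in batches, reserving RNA and tissue. Accept wells with a single correct melt peak and clean negatives, and set aside samples with degraded RNA or late human GAPDH. Rank the rest against the calibrator and take three clear outliers with intact RNA into RACE. Treat gel bands only as material to sequence. Reads running into native RSPO2 upstream exons suggest overexpression without a fusion, while reads that stop early are uninformative. Several clones joining another human gene's exon to the RSPO2 exon 2 or 3 acceptor identify a credible partner. Check that the product could encode secreted RSPO2, then confirm it by junction PCR on fresh cDNA and screen your other high expressers for it.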